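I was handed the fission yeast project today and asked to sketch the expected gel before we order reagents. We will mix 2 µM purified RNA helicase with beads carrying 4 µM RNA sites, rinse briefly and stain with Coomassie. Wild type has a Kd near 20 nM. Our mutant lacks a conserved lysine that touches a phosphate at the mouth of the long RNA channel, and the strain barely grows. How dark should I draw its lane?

My instinct is to draw it faint, but poor growth could reflect faulty unwinding or a lost protein partner. I need to ask what still holds the RNA. This lysine supplies one outer contact, and the rest of the channel remains.

Next I need the bound fraction, f = [S − sqrt(S² − 4PR)] / (2P), where P is total protein, R is total sites and S = P + R + Kd. Wild type comes to 99%. Even if the mutant's Kd rises tenfold to 200 nM, I get 92%. I could hardly see that difference by staining.

Could rinsing separate them? Without rebinding, survival is exp(−koff × t), for dissociation rate koff and wash time t. If wild type mostly survives, doubling the rate costs little, and I have no grounds to assume a tenfold jump.

I will draw the band at or slightly below wild type, assuming the mutant folds. Labs have had mixed results with such mutants, so ours could differ. I will check by titrating both proteins against trace RNA in a gel shift.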